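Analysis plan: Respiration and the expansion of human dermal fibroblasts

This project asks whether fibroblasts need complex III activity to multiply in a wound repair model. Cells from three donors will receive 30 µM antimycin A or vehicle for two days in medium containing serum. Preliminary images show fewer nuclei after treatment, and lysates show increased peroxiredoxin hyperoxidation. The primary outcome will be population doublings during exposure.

Antimycin lot will be a design factor. Each donor's cells will receive three lots, sourced from at least two suppliers, in parallel dose series with vehicle. Donor replication alone would carry any peculiarity of this fermentation-derived mixture into every result. In H9c2 cells, 50 µM can cause arrest with one lot and spare growth with others despite matching hyperoxidation, so neither excess drug nor that marker secures attribution. Whether fibroblasts behave similarly is unknown, and this design will check it.

We will compute log2(final nuclei/initial nuclei), subtract the matched vehicle value and present a separate estimate for each lot. Discordant lots will be neither pooled nor dropped.

Arrest will be assigned to complex III only if all lots produce it at doses shown to block oxygen consumption. Myxothiazol will provide independent confirmation. If cells keep dividing under any lot that blocks respiration throughout, we will conclude that inhibition is insufficient in this medium.

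Secondary outcomes will be EdU, Annexin V/7-AAD and an exploratory comparison of ATF4, CHOP and HO-1 on one blot. Serum batch will be fixed, then changed for confirmation.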